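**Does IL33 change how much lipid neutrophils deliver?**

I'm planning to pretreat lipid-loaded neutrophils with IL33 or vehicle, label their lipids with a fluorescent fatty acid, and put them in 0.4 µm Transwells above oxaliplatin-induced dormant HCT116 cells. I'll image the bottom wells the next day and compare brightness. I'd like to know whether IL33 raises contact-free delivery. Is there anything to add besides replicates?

**Best answer:** Add unfiltered conditioned medium from both donor groups. Neutrophil lipid label can reach dormant colorectal cancer cells that way even when nothing detectable crosses a 0.4 µm insert. You could get two dark wells and wrongly decide that IL33 does nothing. This rests on qualitative imaging of one donor and recipient combination, so see how your own cells behave.

1. Wash equal numbers of labeled IL33 and vehicle donors, and save the final washes.
2. Collect medium for equal times, remove the cells with a gentle spin, and apply equal volumes without filtering.
3. Give parallel recipients the washes or probe-only medium. Fix carryover first if a wash labels them.
4. Measure viability in both donor groups. A difference in survival could change leaked dye or debris and pass for a difference in delivery.

If medium works and inserts don't, compare one batch before and after 0.4 µm filtration through the same membrane material, treating probe-only medium likewise. Nobody knows yet why the formats differ, and the medium could be the misleading one. Run both, and credit IL33 only if isotope-labeled fatty acid confirms the difference.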